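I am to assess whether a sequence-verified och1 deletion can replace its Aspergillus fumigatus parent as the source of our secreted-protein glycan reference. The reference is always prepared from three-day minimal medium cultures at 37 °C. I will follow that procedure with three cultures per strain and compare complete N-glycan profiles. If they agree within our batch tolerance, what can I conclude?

The obvious worry with matching strains is a failed deletion, but sequencing has dealt with that.

More interesting is that I would be accepting a negative from one simple growth condition. Functions that wait for an environmental cue go unseen without it. That happens with Och1: the parent makes its dependent glycans in Sabouraud broth, but not detectably in minimal medium, probably because expression differs. My profiles may well agree for exactly that reason.

This becomes an error only if I carry the conclusion into conditions that supply the cue. Our reference is always made in the medium I am testing, so glycans that the parent would make elsewhere never enter it. A broth comparison could not change the decision.

I will run the comparison as planned. If the profiles agree, I will report that the deletion gives an equivalent glycan reference under our standard minimal medium procedure.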